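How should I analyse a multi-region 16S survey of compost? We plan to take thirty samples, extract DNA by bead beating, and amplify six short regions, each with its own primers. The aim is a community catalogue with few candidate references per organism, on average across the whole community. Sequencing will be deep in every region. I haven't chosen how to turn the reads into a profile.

Best answer: Combining those reads in a mixture model brings in a fixed proportion, since each reference is assumed to contribute equally to every region it amplifies. When a built-in proportion is wrong, a fit bends whatever it can adjust. Here, uneven PCR can bring in extra references, leaving some species less sharply identified than by their best single region.

That would change your analysis if you needed the shortest list for a particular species. Your criterion is the community average, which is where joint reconstruction does well despite individual losses. With six short regions, the gain over one can be large.

Build the database for your primers and read length, allowing two mismatches per primer. Discard reads below 0.01% of their region's total, and reconstruct all six regions together in SMURF.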